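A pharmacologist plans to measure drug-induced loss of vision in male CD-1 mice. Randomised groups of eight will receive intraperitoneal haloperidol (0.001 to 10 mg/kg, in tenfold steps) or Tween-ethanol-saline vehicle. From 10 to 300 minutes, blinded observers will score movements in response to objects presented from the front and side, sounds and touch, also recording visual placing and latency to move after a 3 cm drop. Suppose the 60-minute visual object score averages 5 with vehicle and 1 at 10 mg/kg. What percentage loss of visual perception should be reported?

The arithmetic gives (5 − 1)/5, or 80%, but its meaning depends on the state of the mouse when the object appears. To earn a score, the animal must both see the object and turn, orient or withdraw.

Within minutes of an intraperitoneal injection, haloperidol enters the brain and blocks striatal D2 receptors. Spontaneous movement declines at roughly 0.1 mg/kg, and catalepsy is usual at around 1 mg/kg. At 10 mg/kg, about ten times that dose, the mouse is profoundly akinetic and probably sedated by 30 to 60 minutes, and remains affected for hours. It may hold an awkward imposed posture while an object passes in plain view. The vehicle mouse receives the same solvent and handling but remains free to respond.

For this to explain the result, motor suppression would have to remove about four fifths of the scored responses. That is well within the expected effect of this dose, even with vision intact. Dopamine does modulate retinal function, so some visual change is possible, but this score cannot separate it from the much larger expected motor effect.

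The other tests do not resolve the ambiguity, since visual placing and responses to sound and touch also require movement. Reduced responses across senses, together with prolonged latency to move after the drop, would support general motor suppression. Even preserved startle would not establish selective visual loss, because brainstem reflexes can persist when voluntary orienting fails.

No percentage loss of visual perception should therefore be reported. The defensible statement is that the visually evoked movement score fell from 5 to 1 at 60 minutes, an 80% reduction on an ordinal scale, most likely because of catalepsy and sedation. Assessing vision requires a movement-independent measure, such as visual evoked potentials with electroretinography at controlled body temperature, alongside a bar test for catalepsy.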